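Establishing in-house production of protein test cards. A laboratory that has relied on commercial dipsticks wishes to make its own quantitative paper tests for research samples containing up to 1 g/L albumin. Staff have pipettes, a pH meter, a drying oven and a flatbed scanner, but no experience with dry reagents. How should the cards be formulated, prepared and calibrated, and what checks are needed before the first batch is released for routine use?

Use tetrabromophenol blue on 6 mm discs of chromatography paper. Apply 5 µL of 250 mM citrate buffer (pH 4), dry at 40 °C, then add 5 µL of 5 mM dye in ethanol and dry again. More acidic dipstick recipes can flatten the response on paper. Mount on plastic and store dark with desiccant.

Run triplicate albumin standards at 0, 0.1, 0.25, 0.5, 0.75 and 1 g/L in the sample matrix. Apply 5 µL, scan at 15 minutes with automatic corrections off, and fit a curve to the red channel. The optimum can vary, so compare pH 3, 4 and 5 by slope, linear range and detection limit.

Before release, require consistent blanks (not necessarily yellow), CVs below 15% across cards and days, spike recoveries of 80 to 120%, and agreement with an established albumin assay. Establish the quantification limit and test strongly buffered or alkaline samples. If they read high, try pH 3 or 500 mM citrate, rechecking sensitivity. Retain cards for monthly stability checks.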